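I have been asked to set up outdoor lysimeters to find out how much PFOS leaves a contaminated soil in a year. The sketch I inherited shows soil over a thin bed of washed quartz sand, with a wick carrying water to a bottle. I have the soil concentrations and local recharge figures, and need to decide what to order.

That bed will drain, and its air-water interfaces will hold PFOS, making leaching look small. Breakthrough needs drainage of thickness × (water content + interfacial partition coefficient × interfacial area per volume), roughly 65 mm per centimetre of sand. Even 5 cm could hide my year. The figure could be off severalfold, but unless the delay is below a tenth of expected drainage, I'll order stainless mesh and a perforated plate instead. That design is unproven, so I'll compare PFOS and conservative tracer breakthrough under realistic unsaturated flow. Afterwards, I'll extract any underlayer, pore water included, for the mass balance.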